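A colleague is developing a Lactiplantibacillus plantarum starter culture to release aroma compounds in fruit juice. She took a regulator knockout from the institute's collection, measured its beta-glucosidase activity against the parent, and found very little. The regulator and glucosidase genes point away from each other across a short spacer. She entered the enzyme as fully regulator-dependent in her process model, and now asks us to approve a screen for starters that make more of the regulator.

Establish exactly what was deleted from that strain before approving the screen. Match the homology arms of its construction primers to the parent genome, or sequence both cassette junctions if the records are gone. Then inspect the replaced stretch on both strands of the current annotation for the glucosidase's coding sequence, ribosome binding site, promoter and regulator binding sites.

Her whole proposal rests on this one mutant. If its designers used boundaries that took in any of those features, activity could disappear even though the regulator contributes nothing, and the screen would pursue the wrong protein.

If there is such damage, she should withdraw the model parameter and make a sequence-verified deletion within the regulator gene that preserves the spacer. The replacement value is (parent − clean regulator knockout) / (parent − glucosidase knockout). This is a reasoned estimate that assumes other glucosidases contribute equally in each strain, which she can test with a double mutant. The regulator alone on a plasmid should also restore activity. Her idea may survive, but the screen should wait for that evidence.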